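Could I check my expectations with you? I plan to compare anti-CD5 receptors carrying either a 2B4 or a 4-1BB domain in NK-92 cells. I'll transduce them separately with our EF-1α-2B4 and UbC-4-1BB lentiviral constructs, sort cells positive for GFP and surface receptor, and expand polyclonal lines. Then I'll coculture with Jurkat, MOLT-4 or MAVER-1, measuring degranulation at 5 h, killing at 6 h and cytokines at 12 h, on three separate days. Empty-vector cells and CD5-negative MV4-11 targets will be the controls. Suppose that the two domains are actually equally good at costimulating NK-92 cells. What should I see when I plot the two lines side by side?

Let's follow the receptor from vector to readout. After integration it must be transcribed, and here our lines already differ: 2B4 is driven by EF-1α and 4-1BB by UbC. EF-1α is generally the stronger promoter in lymphoid cells, often by roughly severalfold, so we have changed receptor supply along with the domain.

Next the protein reaches the surface and we sort. A positive gate discards nonexpressers, but it does not equalise receptor density. Polyclonal expansion averages over integration sites while preserving the promoter difference, and repeating on three days reproduces it.

At the target, more receptors generally mean more cells crossing the activation threshold. Could both lines have enough to saturate the response? That is possible for killing at high effector ratios, but we cannot count on it for degranulation or cytokines, where a severalfold density difference can readily show. Heavy expression could also increase tonic signalling, although NK-92 cells are essentially CD5-negative, so fratricide is unlikely to reverse the advantage. Empty vector and MV4-11 establish receptor and antigen dependence, but neither separates dose from domain.

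So even with equally good domains, we should expect the EF-1α-2B4 line to look stronger against the CD5-positive targets, with more degranulation and cytokine and probably more killing below saturation. Both lines should stay near empty-vector levels against MV4-11. To compare the domains, we should put both receptors under the same promoter, transduce at similar low multiplicity, sort for matched surface intensity and recheck it on assay days. Then the curves should overlap.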